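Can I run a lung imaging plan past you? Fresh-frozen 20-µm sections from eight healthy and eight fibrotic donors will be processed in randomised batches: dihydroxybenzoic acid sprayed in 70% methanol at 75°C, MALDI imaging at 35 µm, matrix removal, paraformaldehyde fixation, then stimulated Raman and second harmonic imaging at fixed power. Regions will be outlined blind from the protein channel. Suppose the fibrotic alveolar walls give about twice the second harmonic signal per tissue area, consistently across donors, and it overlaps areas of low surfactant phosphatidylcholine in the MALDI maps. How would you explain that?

The obvious reading is that fibrillar collagen has accumulated where normal surfactant-producing alveolar lining has been lost or altered. Second harmonic signal in lung comes mainly from collagens I and III, and surfactant phosphatidylcholine, especially the dipalmitoyl species, comes from type II cells. Scarred walls with fewer functioning type II cells, and less surfactant-coated surface per pixel, would give you both observations.

What gives me pause is that the optical images come after spraying, laser firing and washing. Could that manufacture the difference? Solvent will remove lipids, so I wouldn't treat the later Raman lipid signal as native. But your phosphatidylcholine maps are acquired before the wash, and your outlines use protein. Collagen fibrils are insoluble and cross-linked, so they stay put. The 75°C is the spray nozzle setting, and the fine droplets cool as they evaporate, so the section isn't being cooked. At ordinary settings, the MALDI laser mostly consumes matrix and very superficial material, leaving the bulk of a 20 µm section.

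Dehydration and fixation might shift absolute brightness somewhat, but both groups get the same treatment in randomised batches. To create your result, processing would have to halve the signal selectively in healthy walls, donor after donor, and also leave a pattern within fibrotic tissue that follows the lipid map. That is a poor rival to extra collagen in fibrotic lung.

So the biological reading holds: these are collagen-rich, remodelled walls with locally reduced surfactant lipid. I'd report twice the second harmonic signal, using donors as the replicates, since intensity reflects fibril packing and orientation as well as amount. The overlap doesn't tell you which change came first. Staining adjacent sections for pro-surfactant protein C would show whether type II cells are missing from those patches or are still present and perhaps making less lipid.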